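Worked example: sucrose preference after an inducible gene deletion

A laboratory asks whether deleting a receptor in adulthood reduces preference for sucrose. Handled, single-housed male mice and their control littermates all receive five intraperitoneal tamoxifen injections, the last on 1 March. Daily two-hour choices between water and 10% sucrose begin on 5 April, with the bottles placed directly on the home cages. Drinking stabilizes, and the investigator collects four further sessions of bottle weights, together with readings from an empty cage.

Start by considering what happens to the animals just before they drink. An unfamiliar injection immediately before a short test can raise water intake and so depress preference without reducing sucrose consumption. Designs of that kind need daily vehicle injections until water intake settles. Here the last injection precedes testing by five weeks, and nothing is injected on test days. Injection habituation would serve no purpose, and the ordinary analysis applies.

Convert the weight losses to volumes and subtract the corresponding empty-cage drip. For each session, calculate preference as 100 × sucrose / (sucrose + water). Average the four sessions within each mouse, so that the animal is the unit of analysis. Then compare genotypes, reporting the difference with a confidence interval. A rank-based test is reasonable if values crowd near 100%.

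Present both fluid volumes alongside the percentage, as in any two-bottle experiment. If the knockout mice take less sucrose and show lower preference than their tamoxifen-treated littermates, report reduced sucrose preference associated with the deletion.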